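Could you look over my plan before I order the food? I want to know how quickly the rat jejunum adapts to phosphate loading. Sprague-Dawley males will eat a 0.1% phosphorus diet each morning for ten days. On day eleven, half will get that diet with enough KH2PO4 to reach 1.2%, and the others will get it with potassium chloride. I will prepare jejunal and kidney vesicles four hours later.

Change the supplement before ordering. That much KH2PO4 brings roughly 280 mmol of acid per kilogram, and potassium chloride does not reproduce it. Your groups would differ in acidity as well as phosphate.

Ask for 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram instead. Suspend samples of both finished diets in water in the same way, and adjust the formulations until each reads pH 7.2. This blend contributes almost 2% potassium and some sodium, so balance both in the control. Check blood bicarbonate and urine pH too, since matched food can still impose different metabolic acid loads.

Keep meal and sampling times identical. Weigh the food eaten on day eleven, because the low-phosphate rats may eat considerably more. Confirm that loading lowers renal uptake and raises urinary phosphate.

An acidic supplement can be followed by a jejunal rise that may not occur at matched pH. The evidence is thin and varies between labs, so test this by keeping your KH2PO4 diet as a third, cation-balanced arm. Attribute a rise to phosphate only if the blend produces it too.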